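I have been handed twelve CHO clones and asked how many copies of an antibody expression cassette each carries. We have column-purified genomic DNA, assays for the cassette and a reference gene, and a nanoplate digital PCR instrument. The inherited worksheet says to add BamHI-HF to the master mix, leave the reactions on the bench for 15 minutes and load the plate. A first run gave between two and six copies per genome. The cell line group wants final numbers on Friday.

Those 15 minutes on the bench are all the time allowed for cutting before partitioning. Cassettes often integrate in tandem, and an intact array enters one partition and counts once. A clone with many copies could therefore look ordinary.

In QX200 EvaGreen Supermix, BamHI-HF and HindIII-HF can barely cut at room temperature, although both work at 37 °C. That evidence is narrow, and our mix may behave differently, so I need to look at our own DNA.

First, I will check that BamHI cuts between cassettes and spares both amplicons. Then I will make two 22 µL reactions in our mix at 1×, each with 5.5 U of enzyme and about 140 ng of DNA so that it shows on a gel. One gets 15 minutes on the bench, and the other gets 15 minutes at 37 °C. I will run them on agarose beside untreated DNA and a digest in the enzyme's own buffer.

Intact genomic DNA will stay in a high band, while cut DNA will smear. I will adopt a condition that matches the buffer digest. If only the warm tube does, every reaction gets warmed before loading. If neither does, I will change enzymes, or digest separately and dilute into the mix.

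Two checks remain. I need blanks with and without warming, to see whether the extra step adds positives. I also need to run one clone alongside a predigested portion of itself, because a smear cannot tell me that every cassette was freed. Their cassette-to-reference ratios should agree within replicate scatter.

Then I can rerun the clones and multiply each ratio by the reference gene's copies per genome. I cannot rescue the first run with a correction factor, since any shortfall depends on how each clone's copies are arranged. Those numbers stay provisional until I have seen the gel.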